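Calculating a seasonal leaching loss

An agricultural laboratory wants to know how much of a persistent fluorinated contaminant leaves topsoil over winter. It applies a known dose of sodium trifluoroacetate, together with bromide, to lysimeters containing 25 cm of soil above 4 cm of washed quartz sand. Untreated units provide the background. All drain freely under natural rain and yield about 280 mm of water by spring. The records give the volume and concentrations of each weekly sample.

Leachate represents loss from the soil provided that the drainage layer passes the solute promptly. This can fail for strongly surface-active compounds such as PFOS, which collect at air-water interfaces in drained sand. For them, each centimetre of bed may delay arrival by several tens of millimetres of drainage.

Trifluoroacetate, however, is a very small, highly soluble ion with negligible affinity for those interfaces. Its delay is essentially the bed's thickness multiplied by its water content. At a water content of 0.1, a 4 cm bed holds 4 mm of water, which is trivial against 280 mm. The conventional design is suitable, and the usual calculation applies.

Multiply each week's concentration by the volume collected, and sum over the season. Subtract the corresponding load from the untreated units, since rain itself carries trifluoroacetate. Divide by the applied mass to obtain the fraction leached. Finally, plot cumulative recovery against cumulative drainage beside that of bromide, which shows whether enough water has passed to carry a mobile solute through the profile.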